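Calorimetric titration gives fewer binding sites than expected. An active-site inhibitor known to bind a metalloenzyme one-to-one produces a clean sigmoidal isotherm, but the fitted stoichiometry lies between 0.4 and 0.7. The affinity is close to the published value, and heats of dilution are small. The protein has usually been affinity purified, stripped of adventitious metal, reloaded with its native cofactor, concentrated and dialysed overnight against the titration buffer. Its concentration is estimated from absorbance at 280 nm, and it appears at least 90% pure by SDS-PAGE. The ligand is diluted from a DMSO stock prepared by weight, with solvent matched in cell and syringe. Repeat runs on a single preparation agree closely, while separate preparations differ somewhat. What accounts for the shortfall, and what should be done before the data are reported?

The likeliest explanation is that only 40 to 70% of the protein can bind, through incomplete metal reloading or misfolding during stripping and concentration. Both A280 and SDS-PAGE count inactive protein, which lowers the fitted stoichiometry while leaving affinity largely unchanged. Variation between preparations also points to the protein.

Measure metal content by ICP-MS or ICP-OES, using the dialysate as a blank, and compare specific activities across preparations. If metal occupancy tracks stoichiometry, reload with a modest excess of cofactor and, if it is lost on dialysis, keep a low, matched concentration in cell and syringe. Check that the inhibitor does not bind the free metal. A quick preliminary test is whether added cofactor raises activity. If occupancy is full, look for aggregates by size exclusion chromatography and titrate the freshly isolated native peak. An unstripped portion will show whether the treatment itself causes damage. If it does, restore any structural metal, such as calcium, along with the cofactor, and try another chelator, since a zinc site may reload after EDTA but not after 1,10-phenanthroline. This does not hold for every enzyme, so check recovery from each against unstripped protein given the same metals.

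Concentration errors come next. Scattering or nucleic acid inflates A280, so spin the sample, record a full spectrum and check the extinction coefficient against the actual construct. Impurities at 10% cannot explain the whole gap. Ligand that is impure, damp or precipitated would raise the apparent stoichiometry when titrated from the syringe, so only an unexpectedly strong stock would explain your result. A fresh weighing or quantitative NMR settles that, and matters because the fitted enthalpy and affinity depend on syringe concentration.

Ideally, repeat the titration on two improved preparations. If the shortfall remains, measure the active fraction by kinetic titration with a separate tight-binding inhibitor. Agreement with the calorimetric value makes the data quite reportable. Give the fitted stoichiometry, affinity and enthalpy for each preparation, along with metal content and how concentrations were determined. Do not fix the stoichiometry at one with the nominal protein concentration, and state any correction for active fraction explicitly.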